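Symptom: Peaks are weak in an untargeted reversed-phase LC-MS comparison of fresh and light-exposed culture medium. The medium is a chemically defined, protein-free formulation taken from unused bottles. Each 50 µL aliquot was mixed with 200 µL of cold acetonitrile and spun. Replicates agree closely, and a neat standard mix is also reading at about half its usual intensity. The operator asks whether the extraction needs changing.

Action: Keep the extraction. Weak signal can come from preparation when serum or plasma is precipitated directly with acetonitrile, probably because bound metabolites leave with the protein pellet. Those samples benefit from being brought to 1% formic acid before the solvent goes in. This medium contains no protein, so there are no carriers from which to release anything. The weak neat standard also points away from extraction. Confirm with a fresh standard, check the injector and spray, clean and tune the source if needed, and then rerun the samples as usual.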